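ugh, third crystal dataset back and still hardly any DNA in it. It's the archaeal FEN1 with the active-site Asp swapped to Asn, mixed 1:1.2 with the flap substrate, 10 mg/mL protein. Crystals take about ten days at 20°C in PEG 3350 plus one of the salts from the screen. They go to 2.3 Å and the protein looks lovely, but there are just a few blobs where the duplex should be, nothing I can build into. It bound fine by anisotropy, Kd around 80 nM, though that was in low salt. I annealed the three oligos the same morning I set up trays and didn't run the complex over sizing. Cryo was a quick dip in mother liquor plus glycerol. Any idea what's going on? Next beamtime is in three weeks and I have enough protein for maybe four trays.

My best bet is that the crystallization salt weakens binding, leaving mostly DNA-free protein in the lattice. Slow cleavage is next, since an Asp-to-Asn mutant can retain enough activity to matter over ten days, particularly if your salt contains magnesium.

Before using more protein, run washed crystals and an old drop on a urea gel with SYBR Gold, beside the starting oligos. Shortened strands mean cleavage, while intact DNA only in the drop means exclusion or loss. Plenty of intact DNA in the crystals suggests disorder. Also repeat the anisotropy at your crystallization salt concentration, and check whether your packing leaves room for a duplex. If it doesn't, abandon that form and don't seed from it.

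Confirm annealing on a native gel, then mix at 1:1.5 in 50 to 100 mM salt with 5 mM calcium and no magnesium, to support binding without cleavage. Skip sizing to save protein. Set two low-salt PEG or MPD screens this week, avoiding sulfate and phosphate. Use the third tray for duplexes a base pair or two different in length, with complementary single-base overhangs to encourage packing, and order those now. Save the fourth for optimization.

Include DNA and calcium in the cryoprotectant, and gel-check a crystal from each new form before beamtime.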